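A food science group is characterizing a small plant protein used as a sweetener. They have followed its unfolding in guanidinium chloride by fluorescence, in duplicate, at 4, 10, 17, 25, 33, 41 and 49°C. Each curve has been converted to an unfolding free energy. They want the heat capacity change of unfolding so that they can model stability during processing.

Each free energy comes from treating the signal as a mixture of just two states. With constant ΔCp, and Ts the temperature of maximum stability in kelvin, ΔH = ΔHs + ΔCp(T − Ts) and ΔS = ΔCp ln(T/Ts). Therefore:

ΔG = ΔHs + ΔCp[T − Ts − T ln(T/Ts)].

The second derivative is −ΔCp/T, so the answer rests on curvature. If the two-state description fails in the cold, apparent ΔG can level off where it should fall. Fitting everything then gives too little curvature and too small a ΔCp.

It follows that the cold values need testing before use. Fit 17–49°C, extrapolate to 10 and 4°C, and compare. Exclude and report any cold range that departs systematically beyond replicate and prediction uncertainty. Repeat with successively higher cutoffs: a plateau makes ΔCp climb and then settle. Report this sensitivity alongside the error bar.

Such a plateau occurs below 15°C in wild-type E. coli RNase H, but it need not occur in this sweetener. If the cold values match the prediction, keep them, since they strongly constrain the curvature.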